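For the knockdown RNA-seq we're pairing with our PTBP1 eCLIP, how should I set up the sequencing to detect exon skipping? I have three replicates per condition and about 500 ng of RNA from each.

I'd make stranded poly(A) libraries and sequence them at 2 × 150 bases, aiming for 60 to 100 million read pairs each, since splicing calls depend on junction reads. Your three replicates and 500 ng are enough.

- Confirm at least 70% knockdown by western, and reserve 100 ng of RNA for RT-PCR validation.
- Use DNase-treated RNA with a RIN of 8 or higher, switching to rRNA depletion if it's degraded.
- Prepare all six libraries together, shortening fragmentation for 250 to 300 base inserts.
- Run STAR and rMATS, requiring FDR below 0.05, a 10 percentage point inclusion change and about 20 junction reads per sample.

Expect mostly increased inclusion, since PTBP1 usually represses exons. Before sequencing, check that PTBP2 exon 10 inclusion rises. PTBP2 partly compensates, so consider double knockdown if effects are weak.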